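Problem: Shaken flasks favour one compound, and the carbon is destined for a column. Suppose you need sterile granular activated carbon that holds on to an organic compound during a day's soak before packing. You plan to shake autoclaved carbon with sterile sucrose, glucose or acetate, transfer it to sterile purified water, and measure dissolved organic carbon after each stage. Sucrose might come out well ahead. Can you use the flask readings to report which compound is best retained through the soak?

Yes, use the flask readings. Flasks can mislead when they are used to predict which preload will grow the most biofilm in a column fed once-through with groundwater. Your flasks are sterile, and they directly measure the retention you want to report. Calculate uptake as the fall in dissolved organic carbon concentration multiplied by the solution volume and divided by the dry carbon mass. Subtract the amount released per gram during the soak. Expect glucose and acetate to be poorly retained, and report the compound with the most remaining per gram.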